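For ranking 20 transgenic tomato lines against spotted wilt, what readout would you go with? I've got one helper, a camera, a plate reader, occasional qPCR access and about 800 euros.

I'd rank on the percentage of plants systemically infected, measured by DAS-ELISA on new leaves, with weekly symptom scores to break ties. ELISA suits your plate reader and catches symptomless infections.

Use 12 transgene-positive plants per line, split over two randomised runs, with the untransformed parent, healthy controls and ideally an Sw-5 cultivar. Inoculate at two to four true leaves, using young symptomatic tissue ground about 1:10 in cold phosphate buffer with 10 mM sodium sulphite and an abrasive. The virus is very unstable, so make fresh sap every 15 minutes or so, and reinoculate three days later. You want at least 90 percent of the parent plants infected.

Have your helper code the pots, then score bronzing, necrosis and stunting separately from 0 to 4 and photograph weekly for four weeks. Test uninoculated upper leaves at day 21 in duplicate, calling positives at two to three times the healthy mean. That's about 600 wells, so get a quote for a 1,000-test antibody set, which will take much of the budget.

If nearly everything is infected, rank on ELISA of diluted sap and area under the disease progress curve for each symptom, compared with the parent. Partial resistance may ease one symptom and leave another, which an overall score would hide. That isn't a given for spotted wilt, so check which scores follow the ELISA.

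Save qPCR for confirming the best four or five lines. It's also the better choice if your transgene expresses nucleocapsid protein, which the ELISA can detect, provided you target a different viral gene.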